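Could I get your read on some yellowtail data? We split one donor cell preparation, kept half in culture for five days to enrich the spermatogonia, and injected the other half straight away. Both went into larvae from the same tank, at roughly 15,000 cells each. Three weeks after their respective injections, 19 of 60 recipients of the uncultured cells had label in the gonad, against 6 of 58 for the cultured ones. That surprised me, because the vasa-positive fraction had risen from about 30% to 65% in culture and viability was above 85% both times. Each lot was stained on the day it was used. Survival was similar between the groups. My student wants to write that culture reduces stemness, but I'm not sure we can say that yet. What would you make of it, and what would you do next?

You can't say that yet, because larvae from the same tank were five days older when they received the cultured cells. The window for colonisation closes quickly in marine larvae, so recipient age is my first suspect. The difference itself, 32% against 10%, is unlikely to be chance (p is below 0.01), but it comes from one preparation and cannot separate age from culture.

Culture could still contribute. Cells may lose homing ability, or have surface receptors stripped at harvest, while staying viable. Vasa also marks differentiating germ cells, so its rise need not mean more stem cells. Staining on the day and similar survival make label fading and selective mortality unlikely explanations.

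I would proceed in this order:

1. Inject uncultured cells into larvae at both original ages, using aliquots of one frozen preparation if necessary. A similar fall would show that age alone can explain your result. Any length records or fixed larvae from the first run will help you match stages.

2. For the decisive test, use two spawns five days apart and inject both ages on each day, with fresh cells on day zero and cultured cells on day five. Time things so that both cell types meet larvae at the younger, receptive size. If spawns are scarce, start the culture five days early and inject it alongside freshly prepared cells on one day, ideally using frozen tissue from the same donor for both.

3. Use at least three donor preparations and about 60 scored larvae per group, keeping the dose at 15,000 cells. Score blind and confirm that the labelled cells express vasa.

4. If cultured cells still do worse in matched recipients, try gentler harvesting or a shorter culture, such as overnight differential plating.

For now, your student can write that colonisation was lower with cultured cells, which were injected into recipients five days older. Even a confirmed effect would show reduced colonising ability, as stemness needs evidence of sustained donor-derived gametogenesis.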